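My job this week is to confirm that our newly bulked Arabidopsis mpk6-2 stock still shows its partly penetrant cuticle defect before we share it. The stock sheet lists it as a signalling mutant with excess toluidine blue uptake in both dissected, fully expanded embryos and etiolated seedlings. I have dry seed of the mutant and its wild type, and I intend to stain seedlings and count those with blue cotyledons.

Do I need to grow plants for embryos? I would if I were assigning an embryonic defect to an untested mutant, since a cutin-biosynthesis line can have leaky seedlings and yet embryos that stain about like wild type. But mpk6-2 is already known to leak at both stages. I am just confirming that phenotype in a stock, which is a proper use of routine seedling scoring.

I will plate mutant and wild-type seeds side by side and stratify them. They then get six hours of light and four days in the dark. I will flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, rinse gently, and inspect the cotyledons.

Because penetrance is partial, some pale mutant seedlings are expected. I will count several dozen per genotype and record the fraction stained, ignoring any that I damage. If wild type stays largely clear and a substantial share of the mutants turns blue, I will sign off the stock and send it out.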